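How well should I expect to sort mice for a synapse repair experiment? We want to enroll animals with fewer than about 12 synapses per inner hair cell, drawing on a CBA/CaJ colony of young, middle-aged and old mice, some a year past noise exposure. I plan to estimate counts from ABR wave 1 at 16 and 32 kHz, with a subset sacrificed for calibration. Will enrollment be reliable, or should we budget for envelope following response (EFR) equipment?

Most people would record wave 1 at 80 dB SPL, fit a line to the histology and enroll everything below the cutoff. That tracks broad loss, but leaves avoidable error, and it would make an EFR look like a clear upgrade. In a mixed colony like yours, dropping to 60 dB SPL trims the error by about half a synapse and roughly matches a good EFR.

You should still expect to miss by about two synapses per inner hair cell. A mouse predicted to have 8 will usually belong below your cutoff, and one predicted to have 16 will usually belong above it. A prediction of 11 or 13 could easily be on the wrong side.

I would set up enrollment this way:

1. Choose calibration animals covering the colony's ages and exposure histories.

2. At both frequencies, collect 512 artifact-free trials with 5 ms pips at 60 dB SPL. Add 80 dB in these animals so you can see the difference on your rig.

3. Count synapses at the matching places and fit count = intercept + slope × wave 1 amplitude for each frequency and level.

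4. Cross-validate by mouse. Look at both the prediction error and how often held-out animals land on the wrong side of 12. If you end up recruiting from just one age group, check performance within it.

5. Screen candidates at 60 dB using the matching equation. If wrongly enrolling a mouse is costly, begin with a predicted count of 10 or below, and adjust that margin from step 4.

If you can borrow an EFR system, try 1000 Hz rectangular modulation at 70 dB SPL and compare it with the 60 dB ABR. Expect a near tie, with a slight gain from using both. Unless that slight gain is worth the price to you, keep your present equipment and enroll on the 60 dB estimates.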